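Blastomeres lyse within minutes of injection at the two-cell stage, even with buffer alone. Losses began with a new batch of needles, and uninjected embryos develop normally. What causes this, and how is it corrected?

The likeliest cause is mechanical damage from the new needles, whose tips are probably wider, blunter or rougher and tear the membrane. Lysis with buffer alone excludes the cargo, and healthy uninjected embryos clear the culture conditions.

To confirm it, inject 10 to 15 embryos each with an old and a new needle in one session, using the same buffer. Borrow a proven needle if none remain. Compare the tips at high magnification and watch when the damage starts.

1. If cytoplasm leaks from the entry site, or the membrane dimples deeply before giving way, suspect tip shape. Pull a finer tip with a longer taper, aiming for an opening of about 0.5 µm or less for sharp injection. Rerun the puller's ramp test for each new glass lot or filament. If you open tips against the holding pipette, use the lightest touch.

2. If the blastomere visibly swells before lysing, a wider opening is delivering too much at your old settings. Lower the injection pressure, pulse time and compensation pressure until you see only a slight local displacement of cytoplasm. Calibrate with a droplet in oil, where a diameter of 12 to 16 µm is about 1 to 2 pl.

3. If membrane or cytoplasm follows the needle out, the glass is rough or dirty. Use clean capillaries pulled that day, withdraw smoothly and replace each needle as soon as it becomes sticky.

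If the needles are bought, request another lot rather than spending embryos adapting to this one. If a proven needle also causes lysis, make fresh buffer and handling medium, and check the holder for vibration or sideways drift.

Should entry remain difficult, a brief negative capacitance pulse or low-power piezo pulse lets the tip cross with less force. Resume real experiments once about 90% survive buffer injection at one hour, and keep a few good needles as references for future batches.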